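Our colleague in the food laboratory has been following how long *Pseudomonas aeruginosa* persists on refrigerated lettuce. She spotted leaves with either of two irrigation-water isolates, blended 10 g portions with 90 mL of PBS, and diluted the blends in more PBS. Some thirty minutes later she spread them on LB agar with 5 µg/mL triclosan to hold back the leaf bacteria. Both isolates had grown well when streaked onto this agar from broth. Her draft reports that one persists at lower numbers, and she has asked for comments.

The difference between isolates cannot yet be attributed to the lettuce. Half an hour in PBS can stop viable *P. aeruginosa* from forming colonies on LB-triclosan, even though the same cells tolerate the buffer or the agar separately. Her streaks came directly from broth, so they could not reveal this. In cultures the shortfall is roughly a quarter to three quarters, and it depends on the strain. Her poorer survivor may simply be the isolate that this handling affects more.

The main revision is to repeat the counts on Vogel–Bonner minimal (VBM) agar with no triclosan. It selects through metabolism and recovers PBS-exposed cells well, so her blending can stay as it is. Should she need triclosan, LB broth must replace PBS in every rinse, blend and dilution, with samples kept cool and plated promptly.

Evidence for these remedies is narrow and does not cover lettuce, so she should proceed in this order.

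1. Grow three independent cultures of each isolate, and handle portions in LB and in PBS at her usual temperature for her usual time.
2. Plate each portion on plain LB and the candidate selective agar. Choose a pairing for which selective divided by plain counts is close to one for both isolates.
3. Plate uninoculated lettuce. Leaves often carry other pseudomonads, which may grow on the chosen agar.
4. Blend fresh weighed samples, dilute 20 µL into 180 µL in series, and spread several dilutions.
5. Compute CFU/g as colonies × dilution factor × total blend mL ÷ (mL spread × grams of leaf). Her blend is about 100 mL, and the dilution factor counts only the steps after blending.
6. Check for a roughly tenfold decline at each step, and replate on VBM if counts collapse.

She should not rescale the old numbers, because recovery appears to shift with the density of cells on the plate.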